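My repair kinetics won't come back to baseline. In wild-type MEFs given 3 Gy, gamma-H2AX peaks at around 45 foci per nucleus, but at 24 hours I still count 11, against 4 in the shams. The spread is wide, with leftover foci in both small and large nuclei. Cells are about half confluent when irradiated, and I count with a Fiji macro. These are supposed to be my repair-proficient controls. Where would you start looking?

I'd start with what the macro is counting at 24 hours, particularly in S-phase cells. Replicating MEFs have many small, dim gamma-H2AX spots, and by then your shams may be confluent and quiet while the irradiated cells are cycling again. Automatic thresholding on each image makes this worse, because it picks up faint speckles once the bright foci have gone. Your excess is seven foci, about 17% of those induced, which is somewhat high, though a few leftovers are normal.

Count about 50 nuclei per condition blind by eye and compare with the macro's overlays. If the gap shrinks, use one threshold and minimum focus size across the experiment. Also plot counts against integrated DAPI. Leftovers in small nuclei argue against extra DNA content being the whole explanation, but size won't identify S phase.

On the next run, seed so the shams stay subconfluent, give 10 µM EdU for the last 30 minutes, and co-stain for 53BP1. Fix at 0.5, 6, 24 and 48 hours with matched shams, and score double-positive foci in EdU-negative nuclei. If the excess disappears, it was replication.

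If bright foci remain, I'd suspect the culture. Primary MEFs accumulate damage and senesce within a few passages in room oxygen, and irradiation pushes them further. Thaw a vial at passage 2 or 3, grow it in 3% oxygen if you can, and test for mycoplasma. Immortalised MEFs often have a weak p53 checkpoint and divide with damage, leaving foci in small daughters as well as large polyploid cells. Frequent micronuclei would point that way.

The cleanest fallback is to irradiate confluent cells held in 0.5% serum, provided your line arrests. If they return to within a couple of foci of sham, their repair is fine. If they don't, try an independent wild-type isolate, ideally from littermates of your mutants.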